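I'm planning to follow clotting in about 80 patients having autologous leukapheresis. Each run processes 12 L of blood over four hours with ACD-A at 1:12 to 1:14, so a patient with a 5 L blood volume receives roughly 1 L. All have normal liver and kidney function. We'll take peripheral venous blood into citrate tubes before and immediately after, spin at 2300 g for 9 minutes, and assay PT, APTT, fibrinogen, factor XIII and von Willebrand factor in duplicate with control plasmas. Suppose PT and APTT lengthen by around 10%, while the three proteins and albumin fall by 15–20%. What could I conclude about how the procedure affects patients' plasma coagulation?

I'll follow a citrate ion from the return line, since any that reaches the sample could bind the assay's calcium. It arrives with roughly 110 mmol of citrate spread over four hours, enters the extracellular fluid and is taken up by liver, kidney and muscle with a half-life of roughly half an hour to an hour. Most has therefore been metabolised before the last sample, leaving perhaps 1–2 mM in plasma.

If my ion is still circulating at venepuncture, its metabolism effectively stops in the tube. However, it now joins roughly 17–20 mM citrate from the tube itself, and stays with it through the spin and wait until the reagent supplies calcium. Explaining a 10% prolongation would take something like a substantially underfilled tube. I estimate only 5–10% extra citrate, partly offset if haematocrit falls, so I expect a minor effect. Acidification is less plausible still, because the acid is buffered as it enters and citrate metabolism generates bicarbonate.

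A fibrinogen molecule, meanwhile, passes repeatedly through the circuit and returns to plasma expanded by ACD-A and any saline, while a little plasma leaves with the product. Could it be consumed along the way? Low calcium in the circuit suppresses clotting, and appreciable consumption should make fibrinogen and factor XIII fall further than albumin. Here they fall together, by an amount plausible for a litre added to about 3 L of plasma, allowing for redistribution and urine output.

I would conclude that the procedure causes a modest, real reduction in plasma coagulation protein concentrations, with mildly longer clotting times, best explained by dilution plus some plasma removal. There is no sign of selective consumption, and patients starting with normal levels should retain adequate amounts. This describes recalcified plasma immediately after collection, so it does not capture the patient's ionised calcium or platelet loss.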